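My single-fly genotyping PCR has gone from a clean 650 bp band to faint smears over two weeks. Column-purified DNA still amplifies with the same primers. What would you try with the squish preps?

I'd make fresh squish buffer and use new proteinase K, since a gradual decline suggests one has deteriorated. Use 10 mM Tris pH 8.2, 1 mM EDTA and 25 mM NaCl, adding enzyme to 200 µg/ml just before use. Squash each fly in 50 µl, incubate for 30 minutes at 37°C, then heat at 95°C for five minutes, because surviving proteinase destroys the polymerase.

Compare old and fresh preps, neat and diluted 1:10, using 1 µl per 25 µl reaction alongside purified DNA and water controls. If dilution helps, you have inhibitors, so dilute routinely and avoid debris. If only fresh preps work, discard the old reagents and freeze future preps. A smear in the water control suggests product carryover, so replace your PCR reagents.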